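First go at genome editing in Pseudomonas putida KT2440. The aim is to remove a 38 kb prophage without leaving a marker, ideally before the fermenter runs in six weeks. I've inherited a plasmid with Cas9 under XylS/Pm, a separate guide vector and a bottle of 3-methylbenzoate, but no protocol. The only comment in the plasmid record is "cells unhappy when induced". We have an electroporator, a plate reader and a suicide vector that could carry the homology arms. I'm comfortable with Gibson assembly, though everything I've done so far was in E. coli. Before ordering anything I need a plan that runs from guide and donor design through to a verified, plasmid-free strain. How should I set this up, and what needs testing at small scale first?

I'd integrate the suicide vector first, then use Cas9 to kill cells that retain the prophage. Gibson-clone 800 bp arms from either side, checking that the vector cannot replicate in Pseudomonas and all three markers differ. Avoid ampicillin and chloramphenicol, which KT2440 resists. Choose three unique 20 nt spacers with NGG PAMs inside the prophage, plus a nontargeting control.

While cloning in weeks one and two, test Cas9 without a guide against plasmid-free cells at 0 to 2 mM 3-methylbenzoate in the plate reader. "Unhappy" could mean toxicity or simply successful cutting. At the highest dose tolerated without a guide, look for at least 100-fold killing with each targeting guide. If Cas9 toxicity limits the dose and killing is weak, a brief, stronger pulse may cut better and still be survivable. Try one generation at about five times the growth-arresting dose, provided plasmid-free cells tolerate it, then plate without inducer.

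In week three, wash cells in 300 mM sucrose, electroporate 500 ng of donor (2 mm cuvette, 2.5 kV), and recover for two hours at 30 °C. Confirm integration by PCR, then introduce Cas9.

In week four, add your best guide and plate with inducer (or pulse, if that worked better), selecting only for the Cas9 and guide plasmids. Screen 24 colonies with primers outside the arms and inside the prophage, since excised phage can persist.

Use the last fortnight to passage without antibiotics, confirm loss of all three markers, sequence the junction and freeze two clones. Request an I-SceI system such as pEMG/pSW-I now, in case Cas9 kills poorly.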